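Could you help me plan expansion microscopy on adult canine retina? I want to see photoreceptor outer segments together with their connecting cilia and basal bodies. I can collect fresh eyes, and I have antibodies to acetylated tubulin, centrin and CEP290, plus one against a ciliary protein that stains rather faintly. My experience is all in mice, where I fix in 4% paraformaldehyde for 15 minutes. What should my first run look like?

Allow an extra day for fixation. After just 15 minutes, canine outer segments end up broken and bloated, and your ciliary markers could miss that entirely.

1. Take out the cornea, lens and vitreous. Give the eyecup 3 hours in 4% paraformaldehyde and another 24 hours in 2%. This is the decisive change, and it should cost no noticeable expansion.
2. Isolate neural retina from 5 mm punches and anchor it in 1.4% formaldehyde and 2% acrylamide overnight at 37°C.
3. Soak in monomer without initiators for 90 minutes. Polymerize with initiators for 45 minutes on ice, then 60 at 37°C.
4. Complete all 90 minutes of SDS denaturation at 95°C, then expand and label.
5. Include rhodopsin and cone arrestin, judging outer segment shape against unexpanded tissue. Check that gel diameter increases about 4.2 times, with centrin inside the axoneme and CEP290 outside.

Equal brightness after prolonged fixation has not been established, so try your faint antibody on matched tissue under both schedules.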